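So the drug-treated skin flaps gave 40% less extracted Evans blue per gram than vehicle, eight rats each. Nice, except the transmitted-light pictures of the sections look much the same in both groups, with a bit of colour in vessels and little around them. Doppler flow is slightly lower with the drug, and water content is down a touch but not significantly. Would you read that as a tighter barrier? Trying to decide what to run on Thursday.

Not yet. A tighter barrier is plausible, but extraction counts dye both inside and outside vessels, so lower delivery or less trapped blood could also contribute. A slight Doppler fall seems small for a 40% effect, although it can miss poorly perfused distal tissue. The water content is inconclusive, and the similar pictures say little, because leaked Evans blue can be invisible in thin fixed sections by transmitted light while vessels reached by the dye stay blue. That may be happening in your flaps, so check with another readout.

Before Thursday, look at any frozen sections, unwashed, under a Cy5 filter. If you only have paraffin blocks, stain for rat albumin or IgG with DAB, quenching peroxidase and including a no-antibody control. Measure signal outside vessels, blind and at matched distances from the pedicle, with unoperated skin as the baseline because normal dermis contains both proteins.

On Thursday, I'd repeat the extraction with a correction for intravascular dye. Give Evans blue at 30 mg/kg IV, keeping your previous circulation time, then 2,000 kDa FITC-dextran at about 25 mg/kg two to five minutes before collection. Take plasma and harvest without flushing. From the proximal, middle and distal flap, take adjacent samples for formamide extraction, FITC measurement in buffered homogenate, dry weight and frozen sections. Include unoperated skin and tracer-free tissue blanks.

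The tissue to plasma ratio for each tracer gives its apparent plasma volume. Subtract the dextran volume from the Evans blue volume to estimate escaped plasma, and express it per gram dry weight so that oedema doesn't dilute it. If you can't get dextran in time, flush thoroughly with saline and normalise to plasma dye, accepting that poorly perfused areas also flush badly.

If escaped plasma stays lower in zones with comparable flow and vascular volume, a tighter barrier is a fair reading, provided the drug isn't lowering blood pressure, so record that too. If the difference vanishes after correction or tracks flow, the effect is more likely haemodynamic.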